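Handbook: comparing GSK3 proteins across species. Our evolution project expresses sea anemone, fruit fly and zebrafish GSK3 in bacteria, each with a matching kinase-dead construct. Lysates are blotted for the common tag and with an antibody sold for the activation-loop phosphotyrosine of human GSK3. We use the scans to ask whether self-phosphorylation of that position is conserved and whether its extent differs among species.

1. Make a loop tyrosine-to-phenylalanine mutant for every species, and express it alongside the other constructs. Kinase-dead controls remove all autophosphorylation, so they cannot tell you which tyrosine gave a band.
2. Test the antibody on each trio, including a general phosphotyrosine blot. Even identical loops and extensive published use cannot exclude binding to other tyrosines, which may differ among orthologs.
3. Correct for kinase-dead background and divide by the tag signal, because expression varies. Leave out ratios for barely detectable proteins, as they mostly reflect noise.
4. Reject a site-specific reading wherever the loop mutant remains detectable. Do not subtract its signal to estimate loop occupancy, since its activity may differ from wild type.
5. Accept a blank loop mutant as validation only if it still autophosphorylates elsewhere. Otherwise, it may be inactive, and the site needs tandem mass spectrometry.
6. Compare loop signals only among orthologs that pass. For the others, a band absent from the dead control shows that the protein folded and autophosphorylated on tyrosine, with the position undetermined.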